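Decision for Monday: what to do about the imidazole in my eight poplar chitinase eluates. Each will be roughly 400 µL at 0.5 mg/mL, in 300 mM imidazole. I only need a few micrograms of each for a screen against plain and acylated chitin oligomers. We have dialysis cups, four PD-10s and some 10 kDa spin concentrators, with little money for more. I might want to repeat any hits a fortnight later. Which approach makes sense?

Dilute the imidazole and screen the enzymes fresh. Straight after elution, mix 100 µL of each with an equal volume of glycerol and bring to pH 7 with 500 mM sodium acetate, pH 4, finding the volume on blank buffer first. Then 2 µL in a 50 µL reaction gives roughly 0.5 µg of enzyme and 6 mM imidazole, which is usually tolerable. Check the pH and match the imidazole in your controls.

Screen at pH 7 as well as pH 5. Routine handling and an acidic assay can hide activity on acylated oligomers even when plain ones are cleaved, though yours may be unaffected.

Use the dialysis cups to retest negatives with more enzyme. Four PD-10s would need reusing and would dilute your samples, while concentrators risk losing a good share of your 200 µg. Check the cups' capacity (100 µL is enough), then dialyse against a litre of cold 20 mM sodium phosphate with 150 mM NaCl for two hours and then overnight in a fresh litre. Around pH 7 is reasonable, but shift it if that is close to a predicted pI. Afterwards, spin out any precipitate and remeasure protein, using the final dialysis buffer as the blank.

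Keep what you need for the screen on ice and snap-freeze the rest in single-use aliquots with at least 10% glycerol at −80 °C. Include one thawed aliquot of each in the first screen, so you know whether freezing hurts before the repeat.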